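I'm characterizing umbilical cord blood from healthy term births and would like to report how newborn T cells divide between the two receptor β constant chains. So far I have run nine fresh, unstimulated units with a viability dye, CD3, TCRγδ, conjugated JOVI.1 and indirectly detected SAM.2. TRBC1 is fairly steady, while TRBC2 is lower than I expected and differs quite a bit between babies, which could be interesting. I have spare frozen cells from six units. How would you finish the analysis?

First find out whether that variation belongs to the babies or the antibody. Healthy αβ T cells almost all carry one chain or the other, so a real fall in TRBC2 should bring a matching rise in TRBC1. Your steady TRBC1 suggests that SAM.2 is leaving dim cells uncounted. It does not do so in every lab's hands, and cord blood needs its own check.

1. Reopen the files and select live, single CD3+TCRγδ− lymphocytes. Leftover γδ cells would appear negative for both chains.
2. View JOVI.1 against SAM.2. A sound stain produces two separate clouds, around 1–2% double positives and about 3% double negatives or fewer. A large double-negative group next to a well-defined TRBC1 cloud points to missed TRBC2 cells, whatever your fluorescence-minus-one tube shows.
3. Leave that group in the denominator. Imagine 100 cells, of which 40 carry TRBC1 and 60 carry TRBC2. If you detect only 40 of the 60, using single positives alone gives 50%, still ten points short.
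4. If the stain fails, thaw spare cells and try JX1.1 or KFNM with JOVI.1. Check that the cocktail does not reduce the JOVI.1 signal and that your secondary binds no other antibody in it. Getting clear separation here matters most.
5. When several units meet the criteria in step 2, and their TRBC2+ and TRBC1-negative percentages lie within a few points, report TRBC2+ cells out of all αβ T cells.
6. For the three units you cannot restain, inspect the TRBC1 histogram. Only if it has two clean peaks, place a threshold in the valley and calculate 100 × TRBC1-negative αβ cells / all αβ cells. Mark these values as inferred. They omit double positives, and any missed TRBC1+ cells inflate them.

If you later study sick infants or stimulated cultures, use the validated pair throughout. Receptor loss or misleading dim TRBC1 subsets would make step 6 unreliable.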